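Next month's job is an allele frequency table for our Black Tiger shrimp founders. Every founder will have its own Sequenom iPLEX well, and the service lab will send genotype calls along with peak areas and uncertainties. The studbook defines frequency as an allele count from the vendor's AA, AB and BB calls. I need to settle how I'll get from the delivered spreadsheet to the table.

If these frequencies came from pooled peak areas, I'd subtract each peak's uncertainty, which can tighten homozygote clusters considerably, and calibrate against all three genotype means, because homozygotes can still miss 0 and 1.

Here, though, I'm counting the vendor's discrete calls, so no area ratio enters my answer. The uncertainties can stay in quality control as usual. I'll remove failed assays and, for each SNP, enter the B frequency as (2 × BB count + AB count)/(2 × number of founders called).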